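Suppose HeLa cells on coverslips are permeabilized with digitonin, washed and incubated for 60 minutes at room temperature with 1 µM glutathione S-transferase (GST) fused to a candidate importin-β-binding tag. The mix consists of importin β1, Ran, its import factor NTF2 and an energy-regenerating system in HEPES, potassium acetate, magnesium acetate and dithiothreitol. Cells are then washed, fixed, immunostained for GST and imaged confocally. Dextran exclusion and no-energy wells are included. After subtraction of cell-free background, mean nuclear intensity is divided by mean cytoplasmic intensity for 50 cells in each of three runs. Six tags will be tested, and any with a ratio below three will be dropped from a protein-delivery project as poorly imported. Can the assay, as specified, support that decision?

A well-imported tag should give you bright nuclei in the complete mix and much dimmer ones without energy. Your components are reasonable for that, since a tag that binds importin β directly needs no importin α, and you supply Ran, NTF2 and energy. Dextran exclusion checks for damaged nuclear envelopes, while GST's dimeric size limits passive entry and the no-energy wells help reveal it.

The decision, though, rests on whether a ratio below three singles out poor import. In an intact cell, cytoplasmic intensity represents the cargo that has not entered the nucleus. After digitonin, that space is open to your 1 µM bath, and washing removes the free cargo before fixation. What remains in the denominator is mostly protein stuck to cytoskeleton and membranes, together with nonspecific antibody staining and autofluorescence. Subtracting a cell-free background removes none of these.

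That residue could easily differ among your tags. Importin-β-binding sequences are often basic and can stick to residual RNA and other structures, and their complexes with importin β can also be retained outside the nucleus. Imagine two tags that each give 600 units of nuclear signal, one leaving 100 units in the cytoplasm and the other 300. They score six and two, and you drop the second despite identical import. Meanwhile, a weak tag with 80 nuclear units and 20 cytoplasmic units passes.

Would your controls catch this? Dextran would be excluded in all three cases, and 150 cells would simply measure each misleading ratio precisely. The no-energy wells hold the useful information, but your cutoff does not use them. Stickiness might eventually matter for delivery, but retention in a washed, extracted cell does not establish poor import.

So the assay cannot support dropping tags on that ratio, although the same wells can give you a better measure. Score mean intensity inside the nucleus, excluding the rim, subtract the same tag's no-energy nuclear value, and rank the tags on that difference using identical staining and imaging settings. Include GST fused to a known importin-β-binding domain in each run to show what good import looks like, and drop only tags whose energy-dependent nuclear accumulation is consistently weak beside it.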